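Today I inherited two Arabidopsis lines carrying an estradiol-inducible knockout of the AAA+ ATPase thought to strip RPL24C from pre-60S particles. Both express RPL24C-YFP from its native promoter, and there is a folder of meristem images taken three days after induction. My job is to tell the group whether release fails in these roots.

I should cross in YFP-NOG1-1 and score its rise in the cytosol, subtracting background and imaging controls with identical settings. It is normally nucleolar and, judging from yeast, cannot leave the particle until RPL24C does, so a block should light up a dark compartment. The existing images would mislead me. RPL24C-YFP is already strongly cytosolic in Arabidopsis, and that signal drops when release fails, although yeast and human cells would predict a rise. To establish that the bound pool has grown, I will check cytosolic 60S fractions for RPL24C enrichment by mass spectrometry.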